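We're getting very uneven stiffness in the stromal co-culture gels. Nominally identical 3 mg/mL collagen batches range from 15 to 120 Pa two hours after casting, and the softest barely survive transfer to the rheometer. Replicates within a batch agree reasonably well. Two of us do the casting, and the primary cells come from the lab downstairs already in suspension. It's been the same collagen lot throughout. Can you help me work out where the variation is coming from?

My best bet is that the gels are polymerizing at different pH values. Agreement within batches points to something that happens once per mix, and with one collagen lot, neutralization is the easiest step to get wrong. I'd consider these causes, in order:

- Small NaOH errors can shift pH considerably. Titrate the recipe once to pH 7.2 to 7.4, include 10 to 25 mM HEPES, and share one neutralizing premix made with fresh NaOH. Check a spare drop from every batch.
- The cell suspension may vary in volume, density or contents. Leftover collagenase from tissue digestion would readily explain the softest gels, and serum doesn't reliably stop it. If the cells are freshly isolated, this becomes my first suspect. Carryover from an OptiPrep (iodixanol) gradient could also contribute, since a few percent in the mix can stop collagen gelling, though traces may not matter. Ask downstairs about both, then wash the cells twice, count them and resuspend in a fixed volume of your own medium.
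- You two may handle the mix differently. Collagen starts assembling as it warms, and pipetting then breaks the young network. Keep everything on ice, cast within five minutes of neutralizing, and warm every plate the same way.
- Viscous stock is easy to underdeliver, and stiffness scales roughly with concentration squared. Use a positive displacement pipette or weigh it, although this alone is unlikely to explain an eightfold range.

First, sort your existing results by operator and cell delivery. Then have both people cast three mixes on the same day, containing plain medium, supernatant from the delivered suspension, or washed cells, and record each pH. Softness only with supernatant implicates carryover, while a difference between your plain gels implicates technique. If only the washed cells soften it, look at cell density and proteolysis.

If the plain gels still scatter, polymerize them directly on the rheometer at 37°C with a solvent trap, at about 1% strain and 1 Hz. That removes transfer damage and differences in compression during loading, both of which can change the reading substantially. From now on, cast a cell-free control alongside each batch.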